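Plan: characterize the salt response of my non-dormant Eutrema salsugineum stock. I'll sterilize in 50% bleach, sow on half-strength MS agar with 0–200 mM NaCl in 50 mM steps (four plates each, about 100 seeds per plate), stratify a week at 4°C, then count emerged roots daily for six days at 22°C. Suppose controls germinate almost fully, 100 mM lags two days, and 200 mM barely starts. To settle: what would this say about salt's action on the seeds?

Root emergence records the point at which an embryo has taken up enough water and generated enough force to break its coverings. A seed that has not reached that point by day six could be slow, reversibly arrested or dead. Near-complete germination in the controls shows that the stock is viable and that bleaching and chilling were tolerated, so the differences can be assigned to the added NaCl.

One risk is reading the 200 mM result as killing. Most seeds would have to die for that explanation to hold, whereas the lag at 100 mM suggests a slowing that could simply extend beyond the scoring window at twice the dose. Eutrema's salt tolerance as an established plant does not require it to germinate in salt, and waiting for fresher water is a plausible response. Widespread death is therefore the less likely explanation, although these counts cannot exclude it.

A second risk is attributing the effect specifically to sodium or chloride. Adding 200 mM NaCl lowers water potential by roughly 0.9 MPa, which is enough by itself to delay or prevent germination in many small seeds. The osmotic contribution could thus account for much of the response, and a NaCl series alone cannot separate it from ionic effects.

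The result would show that NaCl, present during chilling and incubation, inhibits germination in a dose-dependent way, delaying it at 100 mM and largely preventing it within six days at 200 mM. Reversible restraint is the likeliest explanation, but the counts would not establish toxicity, induced dormancy or any other mechanism. To go further, ungerminated seeds should be rinsed and moved to salt-free medium, with a tetrazolium test on any that still fail. A parallel osmotic control, roughly 370 mM mannitol for 200 mM NaCl, would show how much of the inhibition water restriction can explain.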